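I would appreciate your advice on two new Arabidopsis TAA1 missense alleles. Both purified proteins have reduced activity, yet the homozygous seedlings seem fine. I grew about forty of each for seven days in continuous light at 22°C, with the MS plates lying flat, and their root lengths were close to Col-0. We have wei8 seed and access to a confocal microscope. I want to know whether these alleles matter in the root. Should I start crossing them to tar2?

Your plates lay flat and never had a dark period. Even wei8 makes roots of about normal length that way, so your alleles have not yet faced a revealing test. On vertical plates moved from darkness to light, wei8 alone can develop the disturbed gravitropism and meristem breakdown usually associated with wei8 tar2. Try that before spending months on crosses.

1. Prepare replicate plates of MS with 1% sucrose and about 1% agar. On each, sow Col-0, wei8 and both alleles in a row on the surface.
2. Stratify for three days at 4°C, then give two hours of light to trigger germination.
3. Set the plates upright in darkness at about 22°C for three days.
4. Transfer them to continuous light for four days, still upright. This combination of position and schedule matters most.
5. Photograph the roots without disturbing them. Record their length, and divide the downward distance from base to tip by that length. A score of one means straight downward growth.
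6. Stain the tips with propidium iodide and take confocal images. Measure meristem size and count the share that have degenerated.

Look at the controls before your alleles. Col-0 should head downward with orderly tips, and wei8 should stray and show degeneration. The effect is known mostly from one laboratory's images of wei8, so establish how strong and frequent it is in your hands. If wei8 stays nearly normal, try both orientations with different light schedules and keep whichever best distinguishes the controls.

Should your alleles show collapsed meristems, you need not invoke a second mutation. Do confirm auxin shortage by rescue or by measuring auxin in seedlings grown the same way, because faulty transport or signaling can mimic it. If the roots remain normal, other tissues or stages could still be affected. State orientation and light history in each legend, and keep your present data as the baseline.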